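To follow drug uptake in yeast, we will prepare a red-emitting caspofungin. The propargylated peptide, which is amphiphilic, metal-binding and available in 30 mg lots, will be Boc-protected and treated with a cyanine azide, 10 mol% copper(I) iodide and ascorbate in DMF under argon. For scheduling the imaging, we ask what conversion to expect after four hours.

Review: Possibly none. The proposal relies on a trace of metal staying available amid an excess of something that binds metals, and a catalyst so outnumbered can be captured before it turns over. Protection removes only the amines from the competition, leaving the peptide's hydroxyls and amides. The imaging could be booked with no probe to image.

Protected caspofungin can fail to couple without a copper ligand, probably because the rest of the molecule ties up the metal. Since reports from different labs conflict, the authors should test this with their dye. I recommend writing 2,2′-bipyridine into the first attempt. Reasonable trial loadings are 0.2 equivalents premixed with 0.2 of copper iodide, and 0.4 of ascorbate. They should measure conversion by LC-MS at two hours, heat to 60°C if it lags, and book the microscope once the product mass is confirmed.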